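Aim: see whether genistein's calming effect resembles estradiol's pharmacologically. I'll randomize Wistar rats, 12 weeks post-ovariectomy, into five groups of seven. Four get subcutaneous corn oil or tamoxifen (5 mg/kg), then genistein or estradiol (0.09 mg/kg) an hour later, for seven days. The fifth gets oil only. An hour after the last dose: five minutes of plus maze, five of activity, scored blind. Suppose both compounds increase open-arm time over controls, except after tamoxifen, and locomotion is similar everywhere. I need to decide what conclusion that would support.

Twelve weeks after ovariectomy, a rat's brain receives little circulating estrogen. Its responsiveness may have declined, but the supposed effects of both compounds show that enough remains. Each day, tamoxifen begins seeping from its oil depot, and an hour later a roughly fortyfold smaller molar dose of agonist follows. Estradiol binds more tightly than tamoxifen and might reach the receptors first on day one. However, tamoxifen and its high-affinity metabolites persist between injections, so by day seven either agonist meets receptors that are already substantially occupied. The short pretreatment interval is therefore adequate, and blockade should last through both tests.

The more serious question is what the rat experiences from tamoxifen itself, since no group receives it alone. A sedated or unwell animal might avoid the open arms, but an effect large enough to erase the benefit should also show in the activity test minutes later. Tamoxifen could raise anxiety by removing endogenous estrogen signalling, but little remains beyond local synthesis, and its partial agonism would tend to mimic estradiol. That leaves a separate anxiety-promoting action, strong enough to cancel both compounds while sparing locomotion. The design cannot exclude this, especially if controls sit near the floor for open-arm time, but it is less likely than competition at receptors that all three molecules are known to bind.

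The result would support the conclusion that genistein, like estradiol, has an anxiolytic-like effect that is prevented by tamoxifen and is not explained by general activity, most probably through estrogen receptors. This should rest on direct comparisons of each compound with and without tamoxifen. It would not establish equal potency or identify ERβ rather than ERα. A tamoxifen-only group would strengthen the claim of true antagonism, and a subtype-selective antagonist would be the next step towards identifying the receptor.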